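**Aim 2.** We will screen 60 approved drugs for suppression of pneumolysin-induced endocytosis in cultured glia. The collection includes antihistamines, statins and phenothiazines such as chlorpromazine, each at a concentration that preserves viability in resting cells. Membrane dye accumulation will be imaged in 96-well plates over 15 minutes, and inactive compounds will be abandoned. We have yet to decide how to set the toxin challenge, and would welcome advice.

**Colleague's review.** Your compounds are cleared for safety in unstressed cells but will be judged in stressed ones. Tolerance often fails to carry over like that, because a drug can amplify the harm done by a challenge. If the harm produces signal of its own, an effective compound looks inert.

With a strong pore-forming challenge, membrane-inserting drugs are the likeliest false negatives, perhaps through dye leakage or repair-related uptake. Your screen would abandon them permanently.

Chlorpromazine is a known example: it curbs glial endocytosis under a mild pneumolysin challenge, but under a stronger one it increases cytotoxicity and fails to curb it. The other drugs need testing before anyone assumes the same. Establish the challenge by titrating toxin well below its sublytic limit, with and without chlorpromazine, alongside vehicle and drug-only wells. Choose a dose giving measurable stimulation, under about 5% propidium iodide-positive cells and no added damage. Then measure permeabilization during uptake in every screening well. Any apparently inactive compound that increases it should be retested with less toxin before being dropped.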